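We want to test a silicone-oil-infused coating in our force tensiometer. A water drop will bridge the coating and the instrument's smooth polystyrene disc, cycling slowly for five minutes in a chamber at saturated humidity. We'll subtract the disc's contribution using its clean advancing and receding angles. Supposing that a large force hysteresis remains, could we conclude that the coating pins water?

Evaporation could distort the loop, but your saturated chamber largely takes care of that.

The weak point is subtracting a background measured before the probe meets a sample that can shed material onto it. A mobile lubricant can change the probe, and where it fails to spread into a film it may increase sticking.

Here oil can creep over the drop to the polystyrene. Any extra hysteresis there would survive your subtraction and be charged to the coating, so you might reject a perfectly good one.

You therefore couldn't draw that conclusion from force alone. With methylated glass opposite an infused plate, transferred oil about doubles the glass's angle range and abolishes its plateaus, probably by building a ridge that pins. Whether polystyrene behaves likewise needs checking. Add a side camera and follow both ends. If the coating is sound and the disc is responsible, the coating's edge should slide at an almost fixed angle, while the disc's edge hardly moves and its angle swings. Confirm by cycling a sessile drop's volume on a spare disc, before and after oil reaches it, and looking for a wider range.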